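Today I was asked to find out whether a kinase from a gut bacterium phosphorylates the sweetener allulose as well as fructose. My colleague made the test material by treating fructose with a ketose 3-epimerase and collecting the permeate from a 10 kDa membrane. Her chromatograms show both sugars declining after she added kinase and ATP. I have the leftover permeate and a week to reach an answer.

Ordinarily I would score each declining sugar as a substrate, but a kinase that takes only fructose could produce these same traces. If a little epimerase crossed the membrane, it would turn allulose back into fructose as fast as the balance was disturbed. The membrane's rating cannot settle that.

My first job is therefore to spike the permeate with fructose, leave out the kinase, and follow the sugar ratio for as long as her assay ran. The spike matters because a mixture at equilibrium stays put either way. If allulose rises, I need another removal method, followed by a repeat test and a check that the sugars survived.

Next I will identify the phosphates, starting with early samples. Fructose phosphate alone, in an amount matching the loss of both sugars, would point to indirect drainage. I will also offer each pure sugar separately, with no epimerase ever added, and compare sugar loss with product and ADP formation against a kinase-free blank. I will call allulose a substrate if that clean reaction yields allulose phosphate.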